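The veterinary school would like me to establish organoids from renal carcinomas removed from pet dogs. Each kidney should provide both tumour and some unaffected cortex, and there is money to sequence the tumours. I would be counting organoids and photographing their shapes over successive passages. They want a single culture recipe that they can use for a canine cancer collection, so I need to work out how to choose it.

Simply choosing whichever medium gives the most organoids could reward normal kidney growth. In the common adult human renal carcinomas, tumour organoids nearly always need EGF but form without R-spondin1 or A83-01, while losing either reduces normal organoid growth. That gives me good candidates, but I need to establish the requirements in dogs.

I'll plate tumour and cortex separately at equal densities, each in rich medium and in versions lacking one factor at a time, including EGF, R-spondin1 and A83-01. The cortex is essential, because only it can tell me whether an omission is selective. After two weeks I'll compare counts and morphology with the rich controls, then carry the promising omissions together through several passages.

I'll also choose a somatic mutation confirmed in each tumour and compare its level in tissue and culture at passage three. If it dwindles, I'll try purer starting material.

Any factor the tumours need will stay. If they keep growing and retain their mutations without R-spondin1 and A83-01 while the cortex cultures slow, I'll give the school a recipe omitting both.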